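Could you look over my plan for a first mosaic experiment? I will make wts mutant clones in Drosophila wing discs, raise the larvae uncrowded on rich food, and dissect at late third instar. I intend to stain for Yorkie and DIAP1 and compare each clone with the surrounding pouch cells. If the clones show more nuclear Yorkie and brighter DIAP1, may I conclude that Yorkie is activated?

Yes, that conclusion will be sound. These stains become misleading when TOR changes. Abnormally high TOR lowers DIAP1 without detectably changing Yorkie transcriptional reporters, and low TOR in the pouch makes Yorkie more nuclear while its targets fall. Such experiments need several reporters validated by Yorkie knockdown.

Your larvae are well fed, and you are removing only wts, a direct Hippo manipulation that leaves TOR activity unchanged in wing discs. Compare clones with their neighbors at identical imaging settings, and report more nuclear Yorkie with higher DIAP1 as activation.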